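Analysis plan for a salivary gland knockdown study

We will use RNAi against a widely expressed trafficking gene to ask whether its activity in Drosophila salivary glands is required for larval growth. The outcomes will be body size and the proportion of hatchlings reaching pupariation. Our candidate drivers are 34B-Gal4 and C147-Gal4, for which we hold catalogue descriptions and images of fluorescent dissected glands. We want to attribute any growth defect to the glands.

Driver validation will precede any interpretation of knockdown. Both candidates, along with AB1 and T155, have produced no larval survivors with UAS-hid, although glandless larvae can pupariate. This suggests expression in vital tissues, where RNAi could also impair growth.

We will therefore adopt GawB-derived hsp70-Gal4, which drives gland expression without heat shock. Cultures will remain at 25°C, and all handling will stay below 30°C to prevent general induction. Every group will receive fresh yeast paste, mixed from approximately equal parts dry yeast and water and kept moist.

The driver must meet three criteria. Nuclear GFP must appear only in glands at each instar. Glands must be undetectable when hid is coexpressed, yet clear with the reporter alone. Finally, ablated animals must pupariate. Complete lethality will disqualify the line.

We will report puparia divided by hatchlings, with confidence intervals, for each genotype. Because expected survival is unknown, each starting number will be at least the desired puparium count divided by the lower confidence limit from a pilot. Our conclusions will acknowledge that these checks cannot exclude expression in nonessential tissues.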